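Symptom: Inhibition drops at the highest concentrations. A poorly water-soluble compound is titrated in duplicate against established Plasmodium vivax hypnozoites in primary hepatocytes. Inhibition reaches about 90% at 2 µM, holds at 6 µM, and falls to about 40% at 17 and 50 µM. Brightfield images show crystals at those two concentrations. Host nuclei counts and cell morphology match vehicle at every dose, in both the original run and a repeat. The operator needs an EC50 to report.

Action: Check the host cells, and then troubleshoot solubility as usual. A curve of this shape can arise when high doses injure hepatocytes, which then appear unable to clear damaged parasites. That explanation requires the loss of inhibition to coincide with host damage. Here the nuclei and morphology are normal throughout both runs, so it does not apply, and the crystals point to precipitation.

Prepare a fresh stock and confirm that it is fully dissolved. Dilute it into warm medium at the usual final DMSO concentration, and find the highest concentration that remains in solution. Check the dispensing log for the top wells. Inspect the segmentation overlays too, since crystals can be scored as parasites.

Repeat the titration within the soluble range. Calculate inhibition as 100 × (vehicle − test)/(vehicle − positive control), and fit an ordinary sigmoid. Report the EC50 together with the solubility limit, and identify any points omitted because of precipitate. State that no nuclei loss was seen over the soluble range. These wells need no toxicity follow-up.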